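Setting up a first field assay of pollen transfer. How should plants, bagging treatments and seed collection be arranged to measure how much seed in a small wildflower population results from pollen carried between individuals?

Compare emasculated, open-pollinated flowers with intact and bagged ones, since seed from a flower without anthers needs incoming pollen. Use 20 to 30 plants across the population, randomly assigning these treatments to similar buds on each, ideally twice over:

1. Leave flowers intact and open to measure natural seed set.
2. Emasculate before pollen sheds and leave open to measure seed from transferred pollen.
3. Bag intact buds to measure unaided selfing.
4. Emasculate and bag to detect stray pollen or asexual seed.
5. Emasculate, hand-cross and bag to check that handled flowers still set seed.

Use organza bags held clear of the flowers, or pollen-proof paper for a wind-pollinated species. Once flowers wither, bag them all to catch the seed. Collect ripe fruits separately and count filled seeds per treated flower, keeping aborted fruits as zeros and recording losses separately.

Subtract treatment 4 from treatment 2 and divide by treatment 1 for your estimate, using plants as replicates. It can run low if visitors avoid emasculated flowers, or high if pollen moves within a self-compatible plant. Add a bagged, hand-selfed treatment to check. If that fails while crosses succeed, essentially all seed is outcrossed. Otherwise, a firm figure needs genotyping of mothers and about ten open-pollinated seeds each.

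Practise emasculation on spare buds first.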